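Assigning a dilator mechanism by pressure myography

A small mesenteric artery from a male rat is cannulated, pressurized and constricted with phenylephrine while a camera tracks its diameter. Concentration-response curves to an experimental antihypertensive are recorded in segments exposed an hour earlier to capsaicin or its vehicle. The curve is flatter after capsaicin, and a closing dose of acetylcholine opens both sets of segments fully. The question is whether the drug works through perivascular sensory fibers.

Dilation to acetylcholine combines nitric oxide (NO), prostanoids and endothelium-derived hyperpolarization, so it can stay constant when one contributor fails. Capsaicin can cause just such a failure. The calcitonin gene-related peptide (CGRP) it liberates nearly shuts down stimulated endothelial NO synthesis within an hour, while prostanoids fill the gap. An NO-dependent drug then appears neural. Extended washing is unreliable because NO synthase expression declines by three hours. These findings come from one laboratory's perfused male rat mesenteries, so confirm them in cannulated segments, pairing each step with time-matched vehicle controls.

1. Measure the NO component, which is the decisive check. Use companion segments, since high potassium excites nerves. Apply 10 µM indomethacin for 15 minutes and maintain it, constrict with 70 mM KCl in place of equimolar sodium, and add 100 nM acetylcholine for one minute. Do this before capsaicin and at the drug's scheduled time. Potassium alone disables hyperpolarization but leaves prostanoids hiding the loss.

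2. Apply the NO donor SNAP at 300 nM for two minutes. Normal dilation alongside a weakened acetylcholine response places the defect in the endothelium. Report it as a treatment effect and retain the segments.

3. Record drug curves on phenylephrine tone with and without 100 µM nitro-L-arginine, applied for at least 45 minutes. Include indomethacin, since more than an hour of blockade also brings in prostanoids.

4. Express dilation as a percentage of the constriction reversed. With both inhibitors and matched tone, subtract the capsaicin value from the vehicle value. A surviving difference favors a neural contribution. Its disappearance fits either NO loss or nerves and NO acting in series.

5. Seek agreement without capsaicin, using 300 nM CGRP(8–37) or arteries collected seven days after topical 10% phenol on the superior mesenteric artery. Phenol also harms sympathetic fibers. It requires sham controls and proof that CGRP still dilates while capsaicin does not.

Without these controls, describe the dilation as "capsaicin-sensitive" and name both sensory nerves and endothelial NO as possible mediators.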